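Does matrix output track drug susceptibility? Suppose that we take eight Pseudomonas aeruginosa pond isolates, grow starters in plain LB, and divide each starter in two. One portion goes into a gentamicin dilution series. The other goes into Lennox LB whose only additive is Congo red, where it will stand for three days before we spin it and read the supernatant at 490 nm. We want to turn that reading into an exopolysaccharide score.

Begin by accounting for the dye. At the end of incubation, it is dissolved, bound to cells and matrix, or precipitated. Centrifugation removes the last two together, so:

Dye lost = dye bound + dye precipitated.

The second term matters when gentamicin shares the LB with Congo red, because the antibiotic precipitates the dye, as bench experience with P. aeruginosa, rather than a controlled comparison, has shown. Here, however, gentamicin goes only into the dilution series. The dye tubes and their starters never meet it, so it contributes nothing, and dye loss has its usual meaning of binding.

Now convert to absorbance. Let M be the OD490 of bacteria-free dye medium, which represents all the dye supplied. Let S be the supernatant reading after homogenizing and spinning a culture. Some of S is culture background, estimated by B, the reading from an identically processed, dye-free wild-type culture. Free dye is therefore S − B, which gives:

Percent bound = 100 × [M − (S − B)] / M.

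Calculate this for all eight isolates and plot it against their inhibitory gentamicin concentrations.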